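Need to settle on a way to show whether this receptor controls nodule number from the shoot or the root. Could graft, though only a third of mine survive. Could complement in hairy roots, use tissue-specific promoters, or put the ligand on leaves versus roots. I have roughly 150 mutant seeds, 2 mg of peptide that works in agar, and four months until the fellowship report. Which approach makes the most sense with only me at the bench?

I'd graft. It tests directly where the receptor is needed, and one third survival is enough.

1. Spend two weeks practising on wild type while sowing ten mutants for more seed. Young seedlings, matched stem widths and high humidity usually improve survival.

2. Make both reciprocal combinations and both self-grafted controls, 30 of each across two batches. That should give about ten survivors per combination and use at most 120 mutant seeds, or nearer 60 if you use both halves.

3. Inoculate once the unions have healed, keep nitrogen low, and count nodules three to four weeks later. Remove any roots sprouting from the scion, as they can give you the wrong answer.

4. Compare against the self-grafts. If the mutant phenotype follows the scion, control is from the shoot, and if it follows the rootstock, from the root. Intermediate results suggest both.

Both batches should fit within three months. If the phenotype only shows with peptide, treat the grafts on agar at your working concentration, with shoots clear of the medium.

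Hairy root complementation is the fallback if the first batch fails, though a lack of rescue wouldn't prove shoot control. Stable lines with tissue-specific promoters will take too long, and applying peptide to leaves versus roots can't locate the receptor, because the peptide may move. If you add shoot dosing as supporting evidence, run a tenfold series from 1 pM to 1 µM plus water, starting no later than inoculation. The dose that promotes nodulation in agar can inhibit it on shoots, as with SymCEP7 in Medicago, though your peptide may differ.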